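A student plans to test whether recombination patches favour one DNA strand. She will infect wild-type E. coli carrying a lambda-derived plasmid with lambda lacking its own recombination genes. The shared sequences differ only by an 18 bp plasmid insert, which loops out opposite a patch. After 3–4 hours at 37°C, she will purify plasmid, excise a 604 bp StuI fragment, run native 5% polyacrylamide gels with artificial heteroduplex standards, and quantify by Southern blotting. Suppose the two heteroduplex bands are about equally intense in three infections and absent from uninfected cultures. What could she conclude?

Let's draw the two products. If phage DNA replaces the plasmid's top strand across the marker, the insert loops out of the bottom strand. If it replaces the bottom strand, the complementary sequence loops out of the top. Those loops give the fragments different shapes, and the standards tell us which band is which. A probe to the shared sequence should detect both about equally.

We are counting surviving patches, so we should ask whether the cell removes one loop faster. To turn a real threefold preference into equality, repair would have to remove two thirds of the favoured product while sparing the other. E. coli MutS recognises mismatches and loops of up to about four nucleotides, so 18 is well outside its usual range, and there are no other sequence differences nearby to trigger repair that carries the loop away. We would need strong, selective repair that also happened to cancel the original bias, which is unlikely.

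Could the bands instead arise by annealing during purification? That would give equal amounts and require infection, but it also needs phage and plasmid strands to melt and swap partners. Closed plasmid strands stay interlinked and snap back together, and StuI digestion and native gels don't melt them. With an ordinary non-denaturing preparation, this should contribute little. Adding phage DNA to uninfected cells at lysis would confirm it cheaply.

She can reasonably conclude that infection produces patches in both strands at about equal frequency, with no strong strand preference at this marker under host-mediated recombination. That argues against patches being confined to one strand. It leaves room for a slight bias, and because we are looking at finished products, it doesn't tell us which strand end began the exchange.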